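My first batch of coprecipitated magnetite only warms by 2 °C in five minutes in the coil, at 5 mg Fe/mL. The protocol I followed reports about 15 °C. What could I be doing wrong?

My best bet is that your coil runs at a lower field or frequency than theirs. Heating scales roughly with frequency and, at low fields, with amplitude squared, so half the field at half the frequency could explain the whole gap. Compare both before changing the synthesis, and center the sample in the coil.

If those match, check the measurement. Use their sample volume, insulate the vial, and calculate watts per gram from the initial slope, minus a water blank. Assay the iron too, since washing losses make estimates from the recipe too high. The quickest test is to borrow a sample of known performance: if that also heats poorly, suspect the setup.

Otherwise, your particles are probably too small, oxidized or aggregated. A brown product that collects sluggishly on a magnet suggests oxidation, so use fresh iron(II) salt, degassed water and nitrogen, with a 2:1 ratio of iron(III) to iron(II). Add base quickly with vigorous stirring to pH 10 to 11. If the product is black but heats weakly, age the next batch at 80 °C for 30 to 60 minutes to improve size and crystallinity.

If it settles during the run, wash out the salt and redisperse with dilute tetramethylammonium hydroxide. Should none of this help, get an XRD pattern, since crystallites below about 10 nm often heat poorly.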